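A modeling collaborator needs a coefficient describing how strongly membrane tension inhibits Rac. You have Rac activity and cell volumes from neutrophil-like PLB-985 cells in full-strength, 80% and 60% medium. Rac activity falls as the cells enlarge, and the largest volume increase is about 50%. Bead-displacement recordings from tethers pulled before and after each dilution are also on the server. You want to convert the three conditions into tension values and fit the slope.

Check that tension varied before fitting anything. Deriving it from volume can manufacture a slope, because folded membranes can apparently unfurl without tightening. Your largest swelling requires 1.5^(2/3), or about 1.3 times the original area, well within a neutrophil's roughly twofold allowance. All three conditions may share one tension.

To diagnose this, convert the bead displacements to forces and calculate each cell's after-to-before ratio. Square it to obtain relative apparent tension, assuming unchanged bending rigidity. Compare the confidence intervals with an isotonic sham and with the smallest change relevant to the model. Laboratories have obtained conflicting results on swelling, so let your own recordings decide.

If the ratios cluster around 1.0, tell your collaborator that these data cannot determine the coefficient. Dividing the Rac change by a near-zero tension change gives a meaningless sensitivity. Rac may be responding to curvature, shape or osmotic side effects.

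To obtain a usable range, try stronger dilutions until force rises in intact cells. Fit against measured tension, and cross-check with confinement before treating the slope as causal.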